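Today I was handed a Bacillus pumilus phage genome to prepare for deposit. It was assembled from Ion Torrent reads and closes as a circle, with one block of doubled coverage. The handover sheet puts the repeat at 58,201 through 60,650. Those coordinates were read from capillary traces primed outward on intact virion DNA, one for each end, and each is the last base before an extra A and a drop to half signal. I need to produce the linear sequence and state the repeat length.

Do these coordinates need a qualifier? They would if they came from read pile-ups in the Ion Torrent library. Terminal DNA can be underrepresented there, pulling a peak and its coverage step inward by something like 75 bp. I would then have only approximate ends and a likely minimum length.

But these came from intact virion DNA, with no library preparation in between. The polymerase ran off the physical end of the molecule and added the A, while the other repeat copy supplied the remaining signal. Each end has its own trace, so neither is being trusted on the strength of the other. I can use the numbers as given.

Counting inclusively, the repeat is 60,650 − 58,201 + 1 = 2,450 bp. I will open the circle at 58,201, go once around, and continue through 60,650 so that the repeat appears at both ends. The linear sequence should be exactly 2,450 bp longer than the circle. Then I will annotate both copies as direct terminal repeats, record how the ends were determined, and deposit the genome with exact coordinates.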